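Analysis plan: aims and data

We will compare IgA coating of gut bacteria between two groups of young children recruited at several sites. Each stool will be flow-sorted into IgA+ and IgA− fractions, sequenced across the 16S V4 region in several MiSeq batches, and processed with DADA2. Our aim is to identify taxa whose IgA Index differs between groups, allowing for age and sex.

Before any subsampling, we will calculate rel_depth = log2(IgA+ reads / IgA− reads) for each stool. Overall index profiles vary with this imbalance even after rarefaction, so a common read count will not guarantee comparability. We will plot it by group and batch, and declare the comparison confounded if the groups scarcely overlap.

Libraries will then be rarefied to 5,000 reads. The index will be −(log pos − log neg) / (log pos + log neg), where pos and neg are relative abundances plus 0.0000001. Taxa absent from at least 75% of any batch's samples will be excluded.

We will test rel_depth and batch by PERMANOVA on Euclidean distances, then model each taxon as index ~ group + rel_depth + batch + site + age + sex, with false discovery rate control. Hits will be bootstrapped and checked for consistent direction across batches.

Depth may not cause the association, and adjustment, which has no demonstrated accuracy benefit, could absorb true coating differences. We will therefore publish every estimate both with and without rel_depth.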